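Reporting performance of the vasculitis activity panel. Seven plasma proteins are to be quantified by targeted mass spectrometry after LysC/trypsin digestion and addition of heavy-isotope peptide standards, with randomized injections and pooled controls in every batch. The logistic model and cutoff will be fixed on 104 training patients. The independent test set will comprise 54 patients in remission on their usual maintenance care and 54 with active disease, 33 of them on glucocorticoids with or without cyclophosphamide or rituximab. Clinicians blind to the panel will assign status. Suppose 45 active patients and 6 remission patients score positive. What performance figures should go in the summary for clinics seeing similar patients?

The instrument responds to peptide abundance relative to heavy standards, so I first ask what else could move those ratios. Standards added after digestion cannot correct digestion losses, but pooled controls monitor these, and any resulting noise is already included in the test performance.

Could the panel be detecting treatment? Glucocorticoids alter plasma proteins and could either mimic or suppress the signal. If it recognized only treatment, I would expect roughly 35 active positives at most: the 33 treated patients plus background positives among the other 21. We have 45, so at least 12 of those 21 scored positive, against 11% in remission. Treatment alone is a poor explanation, and similar clinics will see a similar treatment mix. Infection could also raise inflammatory proteins, so I would limit the claim to distinguishing activity from remission.

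With a locked model and independent, blinded testing, I would report sensitivity of 83% (45/54; 95% Wilson interval about 71–91%) and specificity of 89% (48/54; about 78–95%), with likelihood ratios of 7.5 and 0.19, and describe the treatment mix. Positive and negative predictive values of 88% and 84% apply only at this sample's 50% prevalence. At 20% prevalence, they would be about 65% and 96%.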